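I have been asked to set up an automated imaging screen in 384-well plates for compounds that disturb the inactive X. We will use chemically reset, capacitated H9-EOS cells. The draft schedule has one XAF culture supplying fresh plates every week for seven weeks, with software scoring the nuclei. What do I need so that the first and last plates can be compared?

I should grow the supply culture in E8 and plate from early passages. In XAF, my untreated cells would be losing the very marks I am screening. About a quarter would be eroded by week three, against about a tenth in E8, and bulk XIST would be gone by week seven. Compounds tested late could look active merely because of the culture's age.

I will bank plenty of vials after capacitation and keep RNA and coverslips as my starting reference. I can follow XIST by qPCR every few passages, then check H3K27me3 staining with XIST and XACT RNA-FISH at the outset, at three weeks and whenever I harvest for plating. Each plate also needs its own vehicle wells.

The software must flag erosion only when a nucleus has lost both its XIST cloud and its H3K27me3 domain. Counting XACT spots would be easy, but they can persist with both marks intact.

I cannot assume that E8 will protect the cells forever. I will rewrite the schedule around short E8 expansions, verifying the marks after each thaw.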